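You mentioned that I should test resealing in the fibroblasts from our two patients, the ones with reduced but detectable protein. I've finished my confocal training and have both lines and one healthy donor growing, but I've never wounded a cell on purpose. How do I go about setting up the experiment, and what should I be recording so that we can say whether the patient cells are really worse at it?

I'd use laser wounding in FM1-43, which enters through the wound and brightens internal membranes until the cell reseals. First ask your facility which laser can make the wound. Pulsed UV or two-photon is best, although a 405 nm laser at full power often works.

Plate all three lines on glass-bottom dishes one or two days ahead, at similar passage, aiming for 50 to 60% confluence. Image at 37°C in HEPES-buffered saline with 2 mM calcium and about 2.5 µM FM1-43, exciting at 488 nm. Leave the dye in, and replace each dish after about 40 minutes because endocytosis raises the background.

Spend the first session on healthy cells. Target a 1 to 2 µm spot at the cell edge and adjust the exposure until most cells show local staining that levels off within a minute or two. The same wound in calcium-free buffer with 1 mM EGTA should keep filling. If both plateau, wound harder, and if both flood, ease off. Set the gain on the calcium-free cells to avoid saturation, then lock everything.

Record ten seconds of baseline and a frame every two seconds for four minutes. Aim for 10 to 15 cells per line on each of at least three days, with dishes coded and their order rotated. Measure background-subtracted whole-cell fluorescence relative to baseline, using the final increase as your main result and the last-minute slope as evidence of continued leakage. Note blebbing, detachment and every exclusion. Compare lines using daily means, since cells in one dish aren't independent replicates.

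Residual protein may cope with small wounds, so include a second, stronger setting, and blot parallel dishes. If your laser won't wound reliably, roll glass beads over cells in fluorescent dextran, then add propidium iodide five minutes later to identify wounded cells that stayed open.

Before calling the patients worse, add two more healthy donors, because normal lines vary. Rescue by restoring the protein would be the strongest evidence.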